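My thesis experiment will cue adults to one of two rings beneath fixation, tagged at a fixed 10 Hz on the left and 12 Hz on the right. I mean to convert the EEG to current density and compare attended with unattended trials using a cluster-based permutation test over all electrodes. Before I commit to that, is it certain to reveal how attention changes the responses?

It is the right test, though it can't promise a significant result from a weak effect or noisy recordings. What it does remove is the assumption that attention acts at the response maximum. That matters here, because these tags peak contralaterally and their attention gain appears ipsilaterally. Picking the strongest channels, even from pooled trials, would never examine that region.

I'll calculate individual difference maps of evoked power and inter-trial coherence for each ring, test them two-tailed with 1,000 permutations, and view them next to the two condition maps.

Would an ipsilateral cluster mean that the effect is absent at the peak? No, and even calling it smaller there takes a direct comparison. I'll therefore contrast the attention difference at the pooled peak with that at the mirror electrodes, in the tag bin and its neighbours. A reliably larger mirror difference, limited to the tag and shared by coherence, means that peak selection underestimates the effect, whatever produces it. A power difference spread through alpha with no coherence gain points to spontaneous alpha.

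I'll preregister the whole-scalp test together with that comparison.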